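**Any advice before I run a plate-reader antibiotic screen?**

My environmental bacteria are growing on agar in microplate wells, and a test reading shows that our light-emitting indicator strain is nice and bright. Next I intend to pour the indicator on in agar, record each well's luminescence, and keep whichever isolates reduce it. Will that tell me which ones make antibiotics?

**Best answer:** Suspend the indicator in broth instead, adding 100 µL per well. Antibiotics that travel poorly through agar can spare a luminous ring at the edge. Because the instrument totals the well, and uninhibited cells can shine a thousand times above background or more, even 1% remaining light can disguise a producer.

Also, reduced light may just mean competition. Measure after 24 hours and again after 48, keeping only wells that reach background, meaning no higher than the mean of indicator-free blanks plus four of their standard deviations. Then verify those candidates independently.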